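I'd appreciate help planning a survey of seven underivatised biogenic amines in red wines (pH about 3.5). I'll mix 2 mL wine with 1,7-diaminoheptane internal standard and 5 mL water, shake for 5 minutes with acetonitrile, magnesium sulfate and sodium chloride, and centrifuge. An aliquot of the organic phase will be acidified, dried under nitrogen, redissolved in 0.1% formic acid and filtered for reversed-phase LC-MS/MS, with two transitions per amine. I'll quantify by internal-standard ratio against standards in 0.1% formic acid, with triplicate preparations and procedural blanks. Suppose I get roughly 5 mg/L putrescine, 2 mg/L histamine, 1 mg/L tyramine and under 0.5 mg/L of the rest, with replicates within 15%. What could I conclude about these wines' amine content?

Let's put charges on the molecules. At pH 3.5, putrescine, histamine and diaminoheptane are dications, while tyramine is a monocation. Nothing here raises the pH, so most of the diamines and polyamines should stay in the salty water, with only a small share entering the wet acetonitrile.

Does the internal standard rescue us? It does only if each amine's recovery matches its own. Putrescine and histamine are more hydrophilic and probably extract worse, while tyramine may extract better. If putrescine recovery were 2% and the standard's 10%, our 5 mg/L would really be 25. Severalfold errors are plausible, and solvent standards, blanks and 15% repeatability cannot reveal them.

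So we can conclude that putrescine, histamine and tyramine are present, but we cannot trust their concentrations or ranking, or call these wines low in amines. Putrescine and histamine probably read low, tyramine may read high, and the others could be largely missed. We should instead dilute, filter and inject the wine with isotope-labelled standards, or develop an alkaline extraction calibrated through the whole procedure. Spiking wine before and after the present extraction will show how much each amine loses.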